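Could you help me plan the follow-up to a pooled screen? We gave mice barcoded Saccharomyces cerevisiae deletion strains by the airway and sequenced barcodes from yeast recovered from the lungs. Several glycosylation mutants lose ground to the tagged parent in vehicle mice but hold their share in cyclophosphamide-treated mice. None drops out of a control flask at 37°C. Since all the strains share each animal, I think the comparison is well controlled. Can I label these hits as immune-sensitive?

Not yet. Strains in one mouse share a temperature, but they need not respond to it equally. Mice run from about 36.5°C by day to nearly 38°C at night, and cyclophosphamide can lower that by roughly a degree. A mutant that stalls at 38°C could pass your flask control, drop out in vehicle mice and recover in treated mice without any immune involvement.

1. Start by growing the pool at 36, 37, 38 and 39°C, plus your routine culture temperature. Check the medium with a calibrated probe, including central and edge wells if you use plates. Aim for ±0.2°C.

2. Retest each hit alongside its parent and a complemented strain, using both growth curves and agar dilution spots. Over at least three independent runs, divide mutant growth rate by parent growth rate. Map any decline in half-degree steps and confirm that complementation removes it.

3. Log core temperatures in both mouse groups, day and night, from before dosing to harvest. Flag each hit whose growth ratio is lower at vehicle temperatures than at treated temperatures.

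4. For each mouse, calculate log10(parent reads/mutant reads) and subtract the same quantity for the inoculum. Average this deficit by group. Either cooling or immune suppression can shrink it, so a significant change cannot decide between them.

5. For flagged hits, add treated mice warmed to match vehicle core temperatures. If the barcode drops out again, temperature is the likely cause. If it stays rescued, immunity or another drug effect is implicated. Targeted immune depletion is an alternative, provided you verify that it removes the cells without changing temperature.

Cooling is unlikely to explain hits whose relative growth and viability stay flat over the recorded range. Support for rescue by cooling is still limited and indirect, so let your own measurements determine the labels.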